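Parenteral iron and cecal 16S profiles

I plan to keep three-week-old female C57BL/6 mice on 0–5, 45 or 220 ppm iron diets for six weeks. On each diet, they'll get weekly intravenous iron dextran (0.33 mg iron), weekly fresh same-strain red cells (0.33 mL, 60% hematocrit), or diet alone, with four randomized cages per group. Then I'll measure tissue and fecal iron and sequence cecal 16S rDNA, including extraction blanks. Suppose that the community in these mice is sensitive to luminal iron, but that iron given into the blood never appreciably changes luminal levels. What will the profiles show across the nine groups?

Let's put the two iron supplies side by side. At roughly 3 g of food daily, the diets deliver at most 15, about 135 and about 660 µg of iron per day. Much of that goes unabsorbed, so we have a wide luminal gradient. Iron dextran supplies about 47 µg per day, and the red cells roughly 30. Those amounts can replenish the host, but by our premise they leave the lumen unchanged.

Could treatment toxicity shift the community anyway? Each dextran dose is roughly 20 to 35 mg/kg, totalling 2 mg, well below the hundreds of mg/kg per dose typically used to produce overload injury. Fresh, same-strain cells are cleared gradually and should provoke little inflammation. We do have a large transfusion for a weanling with roughly 0.8 mL of blood, so it needs slow delivery and haematocrit checks, but there is little reason to expect a cecal effect rivalling the diets.

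We should also ask what runs out. Untreated mice on the lowest diet will exhaust their stores and probably become anaemic, whereas injected mice will be largely rescued. That could cause a modest host-driven difference within that diet, but the bacteria remain short of iron in all three groups.

So we expect the nine groups to cluster mainly by diet, with dextran and transfusion groups lying near their diet-only counterparts. The deficient diet will probably be most distinct, with 45 and 220 ppm closer together if bacterial needs are already met. Fecal iron should follow diet, while tissue iron also rises with the injections.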